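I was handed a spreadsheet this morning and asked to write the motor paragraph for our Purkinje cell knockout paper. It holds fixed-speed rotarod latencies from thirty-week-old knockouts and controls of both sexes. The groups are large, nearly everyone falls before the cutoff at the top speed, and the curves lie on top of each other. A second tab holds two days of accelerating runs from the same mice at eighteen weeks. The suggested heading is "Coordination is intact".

If I accept that heading, I will be treating a practised performance as pure coordination. The second tab counts as training. Clumsy knockouts that can still learn may have gained more from it than controls did, so identical schedules do not protect me. Neither do the large groups or the room below the cutoff, and I can't assume twelve weeks erased the skill.

I'll tabulate every mouse's trials and ages, then plot both tabs by trial and sex in case a gap opened briefly.

What I need most is untested littermates at thirty weeks. Failing that, I'll ask for a couple of trials on a rod that rapidly switches direction, with a fixed-speed rerun that week to check for age-related decline. Trouble only on the new task would point towards compensation, although it might just reflect greater difficulty. Normal performance there would support the heading.

Evidence for this masking is thin, so I won't claim a hidden defect. My draft will read: "Following earlier accelerating-rod testing, genotypes performed similarly at fixed speeds; a deficit offset by practice remains possible."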